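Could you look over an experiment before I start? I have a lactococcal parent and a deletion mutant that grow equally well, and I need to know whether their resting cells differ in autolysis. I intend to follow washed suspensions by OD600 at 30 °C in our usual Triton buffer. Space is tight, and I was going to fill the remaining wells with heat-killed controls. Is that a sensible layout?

Give up the heat-killed controls and make room for detergent-free buffer at 37 °C. Triton can hide strain differences by permeabilizing membranes, while plain buffer at 30 °C may produce too little lysis to expose them.

Divide three independent cultures per strain between 30 and 37 °C plates, each with and without 0.05% Triton. If only two conditions fit, keep both warm ones. Read every 15 minutes and compare fractional OD loss between strains within each condition. Support comes from just one lineage, so check that any separation exceeds replicate scatter and recurs.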